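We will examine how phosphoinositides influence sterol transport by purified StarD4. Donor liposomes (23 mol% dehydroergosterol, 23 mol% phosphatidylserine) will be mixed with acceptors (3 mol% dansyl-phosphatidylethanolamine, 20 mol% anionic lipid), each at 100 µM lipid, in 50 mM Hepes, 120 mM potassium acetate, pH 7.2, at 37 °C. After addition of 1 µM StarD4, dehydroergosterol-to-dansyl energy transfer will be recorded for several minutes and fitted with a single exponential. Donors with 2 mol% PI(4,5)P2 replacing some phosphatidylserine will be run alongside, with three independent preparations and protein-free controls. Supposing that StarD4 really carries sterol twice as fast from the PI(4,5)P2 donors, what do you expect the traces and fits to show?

Energy transfer requires dehydroergosterol and dansyl lipid to lie within a few nanometres of each other, so the signal will rise as sterol reaches the acceptors. With equal amounts of donor and acceptor lipid, roughly half of the 23 µM sterol should eventually move. That is around ten net deliveries per StarD4 molecule, and such repeated exchange towards equilibrium should be described well by a single exponential.

Fusion would also bring the probes together, and protein-free controls would not reveal fusion caused by StarD4. To distort the comparison, however, it would have to merge a substantial fraction of the vesicles within minutes. Both populations carry about 20 mol% or more anionic lipid and repel each other, and the buffer contains no calcium or magnesium to bridge them. StarD4 is a small, soluble, single-domain carrier that binds membranes transiently and lacks the machinery to force two bilayers together. Adding 2 mol% PI(4,5)P2 can improve its recruitment without providing that machinery. Fusion is therefore very unlikely to contribute appreciably beside rapid sterol transport.

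The substitution also leaves the amounts of sterol, dansyl label and acceptor membrane unchanged, and is too small to shift sterol partitioning much. It should alter how quickly equilibrium is reached, with little effect on the final signal. Spontaneous transfer will be slow by comparison, so the protein-free traces should show only a shallow drift.

Both sets of StarD4 traces should rise smoothly towards about the same plateau. The PI(4,5)P2 donors should give roughly twice the initial slope, twice the fitted rate constant and half the half-time, within the scatter of the three preparations, faithfully reflecting the twofold faster transport.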